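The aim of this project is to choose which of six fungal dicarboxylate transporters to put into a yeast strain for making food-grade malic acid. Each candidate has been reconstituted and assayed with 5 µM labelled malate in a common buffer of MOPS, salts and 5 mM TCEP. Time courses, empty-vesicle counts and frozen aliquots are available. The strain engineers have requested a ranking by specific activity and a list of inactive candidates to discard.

**Validation before ranking.** No candidate will be discarded on the existing counts. TCEP bears three carboxylates and is present at a thousand times the malate concentration. Its bulk does not exclude binding, and this dose can push dicarboxylate uptake down to background. A shared buffer does not cancel the effect, because each protein may differ in sensitivity.

**Additional measurements.** Aliquots of every candidate will be exchanged out of TCEP and assayed without reductant, with 0.5 and 5 mM TCEP, and with 5 mM β-mercaptoethanol. Final pH, sodium and potassium will be matched. All six need testing because little is known about how widely the inhibition applies.

**Calculation.** We will subtract empty-vesicle counts, fit initial slopes and divide by incorporated protein. Each rate will also be expressed relative to its reductant-free value. A loss confined to TCEP will be classed as buffer interference.

**Decision.** Ranking will use a condition that depresses no candidate's rate. The original data will count only if 5 mM TCEP passes that test, since background-level rates cannot be rescued by rescaling.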